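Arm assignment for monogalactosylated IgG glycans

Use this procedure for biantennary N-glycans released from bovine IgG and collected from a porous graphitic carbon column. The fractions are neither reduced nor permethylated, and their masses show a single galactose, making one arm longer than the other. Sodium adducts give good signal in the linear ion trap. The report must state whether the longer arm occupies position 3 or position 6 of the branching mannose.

1. Run a standard with a known longer 6-arm through both routes below, using helium and 30–40% normalized collision energy. The reference ratios rest on one instrument and one branched standard, so they need local confirmation. Do not assume they apply to protonated, negative or permethylated ions.

2. Isolate the sodiated sample and make two successive cleavages. Remove the core GlcNAc residues to form a C ion, and remove the shorter arm. This puts the branching mannose at the reducing end, where most cross-ring cleavage occurs.

3. Write down which cleavage came last. This is the critical record, because removing the 3-arm last roughly doubles the ratio of the 90 Da loss to the 60 Da loss.

4. Fragment the product and measure the 60, 90 and 120 Da losses. If all are scarce, check whether the mannose is still branched. If an isobaric fragment with another linkage was isolated too, disregard the loss it supplies.

5. Use the reference for your route. A longer 6-arm gives 5 : 3.5±1 : 1±0.5 with the core removed last, and 4 : 6±1 : 1±0.5 with the 3-arm removed last. Subtracting the first pattern from the second would wrongly attribute about 30% of the signal to 1→3.

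6. Assign a longer 3-arm only if the 90 Da loss reaches five times each other loss, because merely being tallest also fits 1→6. Similar dominance of 60 or 120 Da indicates 1→4 or 1→2, respectively, so recheck the ion selected.

7. Return to the intact glycan and reverse the order. A longer 6-arm should switch patterns, which checks the assignment.

8. Flag a possible mixture when the 90 Da loss lies above its route's range but below fivefold dominance. Never claim purity, since the tolerances can conceal a minor isomer.

9. If the column gave two peaks, collect each, leave them for six hours at room temperature, and reinject. Anomers interconvert, so each will regenerate the same pair.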